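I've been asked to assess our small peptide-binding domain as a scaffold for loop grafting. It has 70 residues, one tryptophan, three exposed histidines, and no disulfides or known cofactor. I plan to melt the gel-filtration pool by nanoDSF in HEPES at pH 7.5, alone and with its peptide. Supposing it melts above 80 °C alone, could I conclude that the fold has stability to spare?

I would be crediting the sequence with a property of the whole sample, when "alone" only means that I added nothing. Anything that clings to a folded protein through purification makes unfolding harder, because those contacts must be broken too.

Here the histidines are mostly deprotonated and could hold metal from salts or glassware. That would push Tm upward, and we might graft loops onto a scaffold whose margin disappears in the next preparation. A sharp transition wouldn't warn me.

So I couldn't conclude it yet. Even a protein that is no metalloprotein can collect stray metal, such as zinc, which may inflate its Tm. I'll keep half the stock untreated. The other half, the buffer and the peptide will each get an hour with about 50 mg/mL of Chelex chelating resin, washed and equilibrated until the pH holds. After removing the resin and rechecking pH and concentration, I'll melt both sets in triplicate, with and without peptide. If treatment lowers Tm beyond the scatter, I'll test whether one equivalent of zinc raises it again, and judge the scaffold on the treated value.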